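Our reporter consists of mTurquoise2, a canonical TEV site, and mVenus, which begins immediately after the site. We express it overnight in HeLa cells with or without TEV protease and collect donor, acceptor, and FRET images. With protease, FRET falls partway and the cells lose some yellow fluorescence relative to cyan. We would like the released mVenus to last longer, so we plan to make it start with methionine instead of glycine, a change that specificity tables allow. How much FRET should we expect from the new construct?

Expect nearly as much FRET as without protease. The reason follows from how the signal arises.

Intact molecules transfer energy with efficiency E0, while separated fragments transfer essentially none. If a fraction u remains intact, the measured efficiency is approximately uE0. Measure E in individual cells, correcting for bleed-through and direct acceptor excitation, and calculate R = E(with protease)/E(without protease). Then R estimates u, and 1 − R estimates the cleaved fraction. A large residual therefore indicates uncut reporter, even after a night of expression. The adjacent mVenus fold probably restricts access to the site.

Now assume first-order cleavage, so that R = exp(−kt). A substitution that multiplies the rate by f leaves exp(−fkt), which equals R^f. With excess purified enzyme, kt can be so large that a slower site still finishes. At an obstructed site in cells, there is no such reserve. For methionine at P1′, the position after the cut, take f as very roughly 0.1. If glycine leaves half the reporter intact, methionine would leave over nine tenths.

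The design must therefore increase k, as follows.

1. Titrate the protease plasmid. If R keeps falling and varies widely between cells, cleavage has not plateaued and substitutions are risky.
2. Keep glycine and insert about ten residues of charged spacer, such as one containing a FLAG epitope, between the site and mVenus. This can make cleavage almost complete while preserving the acceptor.
3. Compare constructs at the same subsaturating dose, because saturation conceals rate differences.
4. Track the calibrated donor-to-acceptor ratio. A rise above one suggests acceptor degradation, which a proteasome inhibitor can test.
5. Accept the construct when a modest dose gives R near zero, little scatter, and a ratio near one.

The estimate of f rests on little evidence, and the roles of spacer charge and length remain unseparated, so check your own construct.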